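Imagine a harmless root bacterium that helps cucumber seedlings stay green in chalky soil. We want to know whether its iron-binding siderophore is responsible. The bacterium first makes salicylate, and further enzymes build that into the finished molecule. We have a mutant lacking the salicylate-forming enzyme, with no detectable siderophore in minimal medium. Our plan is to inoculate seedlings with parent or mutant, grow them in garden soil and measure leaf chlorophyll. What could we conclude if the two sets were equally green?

We could conclude that the bacterium need not make its own salicylate. The siderophore's role would still be open. Our mutant keeps all its assembly enzymes, and we are moving it from a flask to a place full of roots and microbes that might supply the missing piece.

So the most valuable addition is a second mutant, blocked after the point where salicylate enters. Choose an assembly step from the order of the reactions, since gene order can mislead you. Delete it in frame, in the same parent. Then compare the parent and both mutants on cucumbers in the actual soil.

Next, ask whether the early block can be bypassed. Culture all three strains with salicylate at a dose that does not inhibit them. Include solvent controls and salicylate without bacteria. Measure both iron-binding activity and the finished siderophore. If feeding restores production, the early mutant cannot exclude the molecule. If it fails, bypass is less likely, although uptake and expression may differ on a root.

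Now read the plants. If both mutants give less benefit, the bacterium probably relies on siderophore made from scratch. If neither does, its own production is probably dispensable in that soil. If only the late mutant falters, and feeding rescues only the early one, suspect an outside precursor. You would check that by complementing the late deletion, comparing colonization, and measuring salicylate and siderophore around the roots.

That last pattern is known for the antibiotic DAPG, in one Pseudomonas protegens strain lacking the regulator GacA, on peas in pasteurized mix. Even there, an outside supply in the pots is only a possible explanation. We have to test our own pathway and soil, so we build the late mutant before crossing the siderophore off.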